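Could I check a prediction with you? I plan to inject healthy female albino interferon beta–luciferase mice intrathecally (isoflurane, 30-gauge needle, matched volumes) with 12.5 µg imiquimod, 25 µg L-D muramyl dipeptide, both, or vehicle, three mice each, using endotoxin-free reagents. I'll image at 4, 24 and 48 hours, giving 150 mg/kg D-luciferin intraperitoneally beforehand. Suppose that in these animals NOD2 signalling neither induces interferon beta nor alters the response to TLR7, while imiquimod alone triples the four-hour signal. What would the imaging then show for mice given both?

They should look like the imiquimod-only mice, with roughly triple the vehicle signal at four hours, probably fading towards baseline over 24 to 48 hours. If NOD2 neither induces interferon beta nor modifies the TLR7 response, the dipeptide has nothing to add.

Could the extra material trigger the reporter just by irritation? That would need a separate route to interferon induction, and 25 µg of a small, soluble, endotoxin-free glycopeptide is unlikely to provide one. Needle trauma, volume and anaesthesia are shared by all groups, so I wouldn't expect false synergy. With three mice each, the means will scatter a little, but the combination and imiquimod curves should track together.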